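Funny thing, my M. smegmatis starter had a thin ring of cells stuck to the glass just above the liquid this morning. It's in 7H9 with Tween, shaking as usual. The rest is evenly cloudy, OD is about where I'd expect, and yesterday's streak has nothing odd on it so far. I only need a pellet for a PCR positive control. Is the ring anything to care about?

No, that ring is normal for M. smegmatis. Its waxy cells stick to glass where the shaking culture washes up the wall, and Tween reduces that without always preventing it. With even cloudiness, the expected OD and nothing odd on the streak, there's no reason to start again.

Leave the ring behind and spin down 1 to 1.5 mL of the suspension at about 10,000 × g for 3 to 5 minutes. Wash once in water or TE, resuspend in 100 to 200 µL, and heat at 95 to 100°C for 10 to 15 minutes. Spin again and use 1 to 2 µL of the supernatant per PCR. If the band is weak, try a tenfold dilution first, since crude lysates can inhibit the reaction. Bead beating or a column prep is only worth it if you need a higher yield or a cleaner, quantified template.

Freeze the lysate in small aliquots at −20°C, away from your PCR reagents, and you'll have a positive control for many runs. The streak usually needs two to three days to give proper colonies, but you needn't wait for it before pelleting. If you ever need a well-dispersed culture for accurate ODs, fresh Tween 80 at 0.05% and a flask no more than a fifth full will help.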